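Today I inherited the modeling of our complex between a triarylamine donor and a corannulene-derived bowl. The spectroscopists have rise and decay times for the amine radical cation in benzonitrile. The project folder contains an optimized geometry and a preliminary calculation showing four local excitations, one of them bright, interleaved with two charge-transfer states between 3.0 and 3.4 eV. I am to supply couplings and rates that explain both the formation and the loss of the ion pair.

Computed states packed this closely are mixtures of local and charge-transfer (CT) character, and that mixing also enters their transition charges with the ground state. So I cannot split off recombination as a pairwise problem just because the ground state is 3 eV below.

The two-state fragment charge difference expression shows the likely trouble:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Here Δq is donor charge minus acceptor charge. If mixing adds just 0.04 e to Δq₁₂, a 3.2 eV gap over a denominator of 1.6 turns it into 80 meV. That would bury a coupling of a few meV. I could be high by a factor of 30 to 100 for recombination, before squaring for the rate, while separation would probably be within threefold on either side. A CT state that looks fairly clean gives me no assurance.

I will therefore do the multistate calculation.

1. I will rerun the excited states with an optimally tuned range-separated functional.
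2. I will construct the whole Δq matrix, covering all six excited states, bright one included, and above all the ground state.
3. I will diagonalize it, calling eigenvectors near 0 neutral and those near ±2 CT.
4. I will rotate the adiabatic Hamiltonian into that basis, rediagonalize within each block, and read the couplings between blocks.
5. I will keep adding higher states until the values stop drifting, paying closest attention to recombination.
6. I will get driving forces from relaxed geometries and state-specific solvation, since linear response may leave CT energies several tenths of an electronvolt high.
7. I will put Marcus–Levich–Jortner rates for every channel into a kinetic model with internal conversion, provided the states are localized and weakly coupled.

Not every group finds this effect, and individual channels can escape it, so I will tabulate pairwise values alongside mine and borrow no scaling factor. Then I will compare with the measured times. A match is only indirect evidence, given how strongly inverted-region rates respond to driving force and reorganization energy.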